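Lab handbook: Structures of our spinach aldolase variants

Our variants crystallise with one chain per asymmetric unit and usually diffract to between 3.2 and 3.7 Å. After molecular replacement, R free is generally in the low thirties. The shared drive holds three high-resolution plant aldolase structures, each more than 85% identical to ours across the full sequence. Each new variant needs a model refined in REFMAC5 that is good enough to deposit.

1. Switch hydrogens off with MAKE HYDROGEN NO. It is tempting to include riding atoms because nothing extra is refined, but at our resolution the usual price is half a point or so of R free. This may not hold in every release, so run one variant with and without them after upgrading.
2. Let the program set the X-ray weight. Imposing a low value more often harms R free than helps it.
3. Do 40 cycles with ProSMART restraints from the closest reference, keeping jelly-body off. Use EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. The reference lends detail that our data lack.
4. Start a second job from those coordinates, with external restraints removed and jelly-body at sigma 0.01, for 20 cycles. The variant can then recover its real differences.
5. Try the other references, alone and combined, since another conformation sometimes works better.
6. Judge the runs on both R free and MolProbity percentile, then examine difference maps, because neither number shows where to rebuild.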